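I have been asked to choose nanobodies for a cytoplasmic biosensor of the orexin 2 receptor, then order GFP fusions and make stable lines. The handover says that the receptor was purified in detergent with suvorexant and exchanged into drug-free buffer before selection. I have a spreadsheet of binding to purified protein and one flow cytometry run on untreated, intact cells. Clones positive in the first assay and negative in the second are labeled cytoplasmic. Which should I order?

This pattern arises when the membrane hides an epitope, but also when an extracellular binder needs a drug that the cells never received. Selection on washed receptor can yield the second kind, perhaps through leftover drug or a conformation favored by detergent, though neither explanation is established. If I trust the labels, I could spend months expressing a nanobody on the wrong side of the membrane.

Before ordering, I will restain intact cells with every clone under vehicle, suvorexant itself, orexin A, and two antagonists of different size and substitution. I will preincubate with 10 µM ligand for 30 minutes at 4°C, then stain for an hour at 250 nM nanobody. Ligand must stay saturating, usually at 5 µM, until the cells have been read.

Any clone reaching fivefold over matched receptor-negative cells in any condition comes off my biosensor list for follow-up as an extracellular binder. Those negative everywhere remain unassigned until I test permeabilized cells. I will order fusions of the ones that stain specifically there.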